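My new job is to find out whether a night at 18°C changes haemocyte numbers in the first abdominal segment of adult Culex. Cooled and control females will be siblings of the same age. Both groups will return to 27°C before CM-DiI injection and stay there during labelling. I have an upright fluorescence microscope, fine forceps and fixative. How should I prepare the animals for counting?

The obvious worry is that cold slows dye uptake, but both groups will be labelled at the same warm temperature.

What needs more thought is that my counting area adjoins a large mass of tissue that is hard to leave unharmed if I open the animal. Once injured, tissue can accept a stain that it previously excluded. The background then shines in the same colour as the target, and objects that are still present can't be distinguished.

For me, that mass is the flight muscle. If I borrowed the usual mid-abdominal dissection, I'd tear it just beside segment one and count too few haemocytes. The loss needn't be equal between animals, so I could blur a real effect of cooling, or credit cooling with a difference made by my forceps.

Since damaged flight muscle incorporates CM-DiI and obscures the cells around it, I'll image these mosquitoes uncut. Picking the muscle away would only disrupt more fibres. I'll inject about 75 µM dye with 0.75 mM Hoechst, keeping the puncture small and clear of segment one, and allow 20 minutes. Then I'll anaesthetise each female on ice, secure her back upwards with the wings spread and no weight on the thorax, and count straight away through the dorsal cuticle, using identical boundaries in both groups.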